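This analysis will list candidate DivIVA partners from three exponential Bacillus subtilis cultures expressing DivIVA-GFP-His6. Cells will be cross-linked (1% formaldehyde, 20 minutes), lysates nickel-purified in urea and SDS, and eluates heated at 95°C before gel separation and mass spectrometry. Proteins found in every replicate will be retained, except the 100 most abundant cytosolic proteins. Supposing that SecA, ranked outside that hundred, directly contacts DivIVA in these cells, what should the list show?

I start from what the mass spectrometer detects, which is peptides from anything that reaches the nickel eluate. Urea and SDS disrupt ordinary associations, so SecA should mainly arrive by being covalently attached to the tagged DivIVA. The His6 tag still works when unfolded, and heating then reverses enough cross-links for the partners to run separately.

Could a real contact be missed? Formaldehyde needs suitable residues close together, and SecA might touch only a small fraction of DivIVA at any moment. But twenty minutes allows repeated encounters to be trapped, both proteins are rich in lysine, and SecA, at about 95 kDa, yields many peptides. Capture would have to be very poor for it to drop out of a replicate, which I think unlikely. The abundance filter won't remove it either.

I also ask what I would see without any contact. SecA is still fairly plentiful and works at the membrane, so some could be cross-linked as a bystander or stick to the resin. Denaturing washes reduce sticking, but reproducible background can pass both filters. That limits what a listing proves, although it gives me no reason to expect a true partner to disappear.

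So I expect SecA to appear in all three replicates and remain on the list, alongside DivIVA itself, other partners and some background proteins. I would call it a candidate, with enrichment over a cross-linked GFP-His6 control and an independent binding assay needed to establish a specific, direct contact.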